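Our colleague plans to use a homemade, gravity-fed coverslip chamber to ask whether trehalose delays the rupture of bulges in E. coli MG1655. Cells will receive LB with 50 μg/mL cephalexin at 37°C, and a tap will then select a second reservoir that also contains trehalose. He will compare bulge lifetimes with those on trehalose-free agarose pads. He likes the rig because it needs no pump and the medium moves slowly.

The pads should be replaced as the control. Perfusion alone makes these bulges last longer on average, probably by detaching some that then persist without growing, so trehalose could get credit for the rig's effect. No flow rate is established as gentle enough to avoid this. He should repeat the run with identical chamber, flow rate and tap change, with cephalexin but no trehalose in the second reservoir. He can also try scoring detachment as its own outcome. I recommend approval with trehalose's effect measured against that flow-only run.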